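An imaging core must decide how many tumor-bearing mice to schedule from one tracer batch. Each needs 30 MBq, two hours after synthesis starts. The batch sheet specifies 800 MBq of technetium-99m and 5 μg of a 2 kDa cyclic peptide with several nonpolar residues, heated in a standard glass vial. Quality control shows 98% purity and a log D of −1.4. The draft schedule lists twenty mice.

The telling detail is that just 5 μg of a partly nonpolar peptide meets untreated glass, and nobody has measured how much comes back out.

**Is twenty realistic?**

Probably not. The wall can retain upward of 80% even when log D is negative, twice or more what generic binding estimates allow. Multiplying starting activity by recovery, purity and decay gives 800 × 0.20 × 0.98 × 0.79, or about 124 MBq. Provisionally book four mice at most.

**How could the core serve more?**

It should test silanized vials containing 5, 15 and 30 μg against the existing preparation, under production conditions. Assay the liquid and emptied vial, and take recovery as the decay-corrected fraction withdrawn. Reschedule only after full-scale confirmation, since neither the loss nor the improvement is well quantified.

**Does added peptide sacrifice tumor signal?**

It need not, because uptake can peak between very high and very low molar activity. Here 15 μg gives about 107 GBq/μmol, a reasonable candidate to verify by biodistribution in this model.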